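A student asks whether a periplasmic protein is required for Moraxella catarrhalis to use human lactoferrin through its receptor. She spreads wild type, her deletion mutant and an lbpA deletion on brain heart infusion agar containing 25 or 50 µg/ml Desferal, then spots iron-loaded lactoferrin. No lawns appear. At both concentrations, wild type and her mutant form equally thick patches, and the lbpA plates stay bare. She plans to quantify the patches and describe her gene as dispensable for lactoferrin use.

**1. When can a healthy patch give the wrong answer about a gene, and does that apply here?**

It misleads when there is enough chelator to stop the lawn but too little to stop receptor-independent growth at the protein spot. This is a particular concern with transferrin, which probably releases some iron to other transporters. A strain missing an essential part of the receptor pathway can then resemble wild type. Here, however, the strain lacking the lactoferrin receptor LbpA fails on the same protein at both concentrations. Growth on these plates requires the receptor, so her straightforward reading is right.

**2. How should she finish the measurement?**

She should keep both plate recipes and proceed as planned. She dilutes log-phase cultures of all three strains to OD600 0.05 and spreads 100 µl per plate. Starving them of iron beforehand is unnecessary and would reduce growth. She places 5 µl of 50 mg/ml iron-loaded lactoferrin directly on the agar, with buffer and non-host transferrin as the routine negative spots. After incubating all plates for the same time, she resuspends each patch in 1 ml of buffered saline and reads OD600. With five or six replicates per strain and concentration, she compares her mutant with wild type and reports the lbpA readings alongside them. She has no reason to add more Desferal or repurify the protein.

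**3. What may she conclude if the readings agree with what she saw?**

She may conclude that receptor-mediated use of lactoferrin does not require her gene in this strain and medium. Strong chelation can make an accessory gene appear essential, but her mutant thrives even at 50 µg/ml, so there is no defect to explain and no call for double mutants. Her statement covers lactoferrin, the protein she asked about and tested.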